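Prototype fitting is meant to locate the parts of an image that attract people's memories of dot positions. Because the number of points is chosen beforehand, extended or adjacent regions collapse together, and the fitted locations can be wrong.

Estimating dengue prevalence from undiagnosed patients often presumes that blood measurements within cases and non-cases are alike everywhere. The estimate can come out high, probably because it absorbs other differences between hospitals. Each method forces reality into a mould, and the reported quantity takes the strain.

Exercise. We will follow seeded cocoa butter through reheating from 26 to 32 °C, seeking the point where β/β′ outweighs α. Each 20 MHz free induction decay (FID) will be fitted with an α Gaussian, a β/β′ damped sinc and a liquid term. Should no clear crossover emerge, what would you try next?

Solution. One curve per phase is another untested structure whose faults must go somewhere. It matches the preset count and the presumed blood measurements, while α matches the inflated prevalence. The Gaussian probably captures crystal signal that the sinc cannot, reporting α at temperatures where it has already melted and encouraging needless heating.

In partly melted butter, this fit can make α appear dominant when diffraction finds none. Unlike prevalence, α can be estimated better by a richer fit, provided that its own range stays narrow. Collect 100 µs of FID and a CPMG echo train, then use non-negative least squares. Offer α Gaussians of 11–13 µs, β/β′ sincs of 0.145–0.190 rad/µs and exponentials of 17–45 µs, and semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) exponentials. Pool both β/β′ families, expect them to dominate the crystals from the start with no real crossover, and verify this by diffraction.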